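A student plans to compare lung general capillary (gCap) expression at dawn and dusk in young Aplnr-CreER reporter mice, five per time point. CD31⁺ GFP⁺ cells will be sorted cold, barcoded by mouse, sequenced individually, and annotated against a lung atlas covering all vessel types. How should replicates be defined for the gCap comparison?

Before defining replicates, ask what each contains, since a label that admits several cell types can make altered proportions resemble altered expression. This driver labels arterial and venous cells, roughly 4% of its total in sections, and some share capillary transcripts such as Gpihbp1. A bulk library from this gCap-enriched sort would blend them in.

That error requires RNA to be merged before cells are identified. Here each cell keeps its own profile, so arterial and venous cells receive their own annotations, and the standard sort is sufficient. Proceed as usual: sum counts over each mouse's gCap cells, treat the mouse as the replicate, and compare five dawn profiles with five dusk profiles.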